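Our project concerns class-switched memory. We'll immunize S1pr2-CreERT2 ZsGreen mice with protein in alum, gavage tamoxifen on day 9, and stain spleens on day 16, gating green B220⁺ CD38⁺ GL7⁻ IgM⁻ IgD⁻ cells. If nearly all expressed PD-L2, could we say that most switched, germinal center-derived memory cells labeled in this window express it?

You're inferring origin from a driver, and drivers can also mark relatives whose traits then get misassigned. This one can label activated B cells that become memory without visiting a germinal center, sometimes about half of all labeled memory. Experience differs between labs, so anyone studying that whole pool should check with a division reporter.

To mislead you, though, those cells would have to reach your final gate in quantity. After protein in alum they are almost all unswitched, so excluding IgM and IgD removes nearly all of them. That also discards genuine unswitched germinal center products, but your claim doesn't cover those.

So yes, the conclusion would hold. Use your existing mice and gate, and describe the cells as switched memory of predominantly germinal center origin.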